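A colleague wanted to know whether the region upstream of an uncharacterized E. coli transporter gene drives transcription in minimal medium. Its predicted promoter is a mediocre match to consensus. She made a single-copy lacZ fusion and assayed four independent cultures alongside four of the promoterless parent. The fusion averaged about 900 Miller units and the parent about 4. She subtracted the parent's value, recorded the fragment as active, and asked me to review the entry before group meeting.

Her analysis is sound. The thing to consider with a promoterless control is whether the conclusion depends on its exact value. Inserting DNA can change the background, for example by reducing read-through from upstream. When a fusion reads within a few-fold of the control, that change can be as large as the promoter's whole contribution and can hide it. Such a fusion needs to be compared with the same fragment carrying inactivating −10 point mutations.

Her fusion reads more than two hundred times higher than the parent. Whether the insert abolished the background or tripled it, the estimate would move by less than one percent. The mediocre consensus match does not change that arithmetic, and building mutants to refine the baseline would not affect her answer.

She should keep the subtraction and report roughly 900 Miller units in minimal medium. To obtain the standard error, she can square the standard error of each mean, add the two, and take the square root. The result is ready to present.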